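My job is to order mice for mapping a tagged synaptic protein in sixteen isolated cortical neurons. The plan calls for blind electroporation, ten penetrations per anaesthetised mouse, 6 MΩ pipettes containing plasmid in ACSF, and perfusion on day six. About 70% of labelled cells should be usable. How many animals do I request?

Any number I give assumes that cells found become cells labelled. Between those events their membranes are opened, and a fluid meant for the outside can get in. It may disrupt ion gradients, though that mechanism is only a suggestion.

Our fluid is ACSF, which in mouse cortex yields good contacts but virtually no expression, on the limited evidence available. With a yield near zero, no order would be large enough.

I'll therefore switch the pipettes to internal solution based on 125 mM potassium gluconate, stop at an 8–10% resistance rise, and require evoked spikes from silent cells. Then I can cautiously assume 0.16 labelled neurons per penetration. Sixteen divided by (10 × 0.16 × 0.7) rounds up to fifteen mice. I'll request three more as pilots, and revise both rates from their brains before starting the rest.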